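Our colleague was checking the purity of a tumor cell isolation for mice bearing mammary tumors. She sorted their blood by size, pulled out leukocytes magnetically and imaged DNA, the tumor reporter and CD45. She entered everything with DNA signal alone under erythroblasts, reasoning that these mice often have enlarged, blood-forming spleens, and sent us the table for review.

DNA-only events can come from bare nuclei, which are large enough to be retained yet offer depletion beads nothing to grip. They may considerably outnumber erythroblasts, so her label is premature. She should repeat with concanavalin A, calibrated against isolated nuclei and intact cells, and call lectin-positive, reporter-negative, lineage-negative events bare nuclei. The panel also needs leukocyte markers, CD41 and TER-119, the usual mouse substitute for glycophorin A staining. Together these may identify most background. Mouse proportions are uncertain, so she should inspect for cytoplasm and process tumor-free controls alike.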